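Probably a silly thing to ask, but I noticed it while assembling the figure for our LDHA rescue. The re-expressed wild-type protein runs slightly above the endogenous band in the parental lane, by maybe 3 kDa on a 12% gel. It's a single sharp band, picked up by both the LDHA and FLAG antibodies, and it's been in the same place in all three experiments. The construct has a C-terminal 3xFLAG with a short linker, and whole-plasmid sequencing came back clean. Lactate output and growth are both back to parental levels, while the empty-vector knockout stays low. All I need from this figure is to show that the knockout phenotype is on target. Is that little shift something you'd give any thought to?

No, that shift is just what you'd expect. A 3xFLAG tag with a short linker adds about 3 kDa, which is easily resolved on a 12% gel for a protein of roughly 37 kDa.

The sharp band seen by both antibodies and the clean sequence confirm its identity. Restoring lactate output and growth, while the empty vector does neither, shows that the phenotype is on target.

Label the two positions, add "Re-expressed LDHA migrates above endogenous LDHA because of its C-terminal 3xFLAG tag" to the legend, and carry on with the figure.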